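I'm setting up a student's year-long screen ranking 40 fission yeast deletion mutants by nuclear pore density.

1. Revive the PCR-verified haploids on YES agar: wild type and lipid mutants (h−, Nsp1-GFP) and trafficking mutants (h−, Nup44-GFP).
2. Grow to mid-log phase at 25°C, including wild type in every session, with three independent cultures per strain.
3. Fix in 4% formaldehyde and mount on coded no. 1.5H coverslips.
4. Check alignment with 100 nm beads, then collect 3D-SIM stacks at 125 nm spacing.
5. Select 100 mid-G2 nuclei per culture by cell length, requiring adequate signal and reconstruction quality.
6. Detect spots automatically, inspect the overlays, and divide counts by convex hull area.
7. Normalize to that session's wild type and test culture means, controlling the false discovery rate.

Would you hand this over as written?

The ranking depends on whether a detected spot means the same thing in every strain. With lateral resolution of roughly 120 nm, 3D-SIM will merge close pores, so a clustering mutant could appear to have fewer. That limits absolute counts, but inspecting the overlays should expose gross clustering. A convex hull could likewise underestimate a folded envelope in a lipid mutant, although mid-G2 nuclei are generally close to convex and marked deformation should be visible in the same images.

Drift over a year is well handled by the bead checks and the wild type in each session. Selecting by length reduces cell cycle variation, and because pore number and envelope area grow together, modest staging errors should have little effect on density.

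The markers are harder to dismiss. Your trafficking mutants carry Nup44-GFP, but their reference carries Nsp1-GFP. Both proteins sit in the central channel, yet Nsp1 also belongs to the cytoplasmic Nup82 complex, so you cannot assume equal brightness per pore. Brightness affects reconstruction, spot detection and which nuclei pass your signal requirement. Either fusion might also slightly perturb the pores themselves. Any resulting difference would carry into every trafficking mutant's ratio, while largely cancelling for the lipid mutants. If Nup44-GFP yielded, say, 15% fewer detections, normal trafficking mutants would appear depleted and move down the ranking together. Because marker and mutant class coincide completely, nothing in the current data could separate that artefact from biology.

I would make one change before handing it over: include an h− Nup44-GFP wild type of the same background in every session with trafficking mutants, and normalize each mutant to the wild type carrying its own tag. I can't say how large the marker effect will be, but I am confident that the current design leaves it uncontrolled, and one extra strain is a small cost against the risk of a misleading year of work.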